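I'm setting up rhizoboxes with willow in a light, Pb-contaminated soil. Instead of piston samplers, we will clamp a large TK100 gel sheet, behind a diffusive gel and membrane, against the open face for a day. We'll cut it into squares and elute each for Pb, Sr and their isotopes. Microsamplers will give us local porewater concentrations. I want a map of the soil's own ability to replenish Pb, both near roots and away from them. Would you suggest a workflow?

Make the resupply map with Chelex sheets. TK100 releases protons whatever its shape, and these probably desorb Pb. Expect readings that may be three to ten times higher, with the worst excess where buffering is poor. Your hotspots could partly reflect the sheet's own chemistry.

1. Expose Chelex and TK100 sheets on matched boxes under the same conditions.
2. For each square, calculate M = ce(Vlayer + Veluate)/fe from its eluate concentration, volumes and the appropriate recovery.
3. Obtain cDGT = MΔg/(DAt), where A is the square's exposed area, Δg the diffusion layer thickness, D the diffusion coefficient and t the time. Divide by local porewater Pb to map R.
4. Wherever TK100 clearly runs higher, trust Chelex, even below R = 1. Don't rescale by a constant.
5. Test the suspected cause by measuring pH beneath the sheet and in bulk soil, along with acid buffering.
6. Use TK100 for Sr and isotopes, checking Pb isotope agreement between resins if your contamination has mixed sources.

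TK100 might mimic an acidifying root, but that interpretation has not been validated.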